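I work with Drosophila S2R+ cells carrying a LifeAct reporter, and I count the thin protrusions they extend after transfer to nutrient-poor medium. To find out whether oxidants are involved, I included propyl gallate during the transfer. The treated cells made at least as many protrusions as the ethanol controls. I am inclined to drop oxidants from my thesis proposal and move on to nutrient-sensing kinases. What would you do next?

A protrusion count responds to the particular oxidant that cells sense, and an antioxidant can remove one species while producing another. Propyl gallate can convert superoxide to H₂O₂, which probably explains why it increases filopodia in starved human U2OS cells. Your result therefore leaves oxidants in play. That evidence comes from one cell line, so test your fly cells directly.

First, titrate H₂O₂ on fed cells, looking for a nontoxic dose that induces protrusions. Confirm that catalase blocks its effect. The U2OS doses, 0.2 mM H₂O₂ and 60 µg/mL catalase for two hours, are starting points.

Then run the main comparison, starvation with and without catalase. For each independent repeat, divide the drop in mean count caused by catalase by the rise caused by starvation. Alongside it, test propyl gallate in fed, starved, and catalase-treated starved cultures, keeping ethanol equal.

Suppression by catalase plus induction by peroxide supports H₂O₂ signaling, especially if catalase also erases any propyl gallate increase. If catalase does nothing, intracellular oxidants remain possible, because the enzyme stays outside.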